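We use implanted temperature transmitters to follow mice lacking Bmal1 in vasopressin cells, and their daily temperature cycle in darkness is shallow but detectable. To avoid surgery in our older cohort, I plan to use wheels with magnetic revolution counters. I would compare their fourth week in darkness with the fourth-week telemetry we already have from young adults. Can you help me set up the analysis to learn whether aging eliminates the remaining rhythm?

That comparison could blame age for a difference between instruments. This genotype generally retains weak home-cage and temperature rhythms, yet mostly loses rhythmic running after around 10–20 days of darkness. You cannot count on wheels to reveal a faint rhythm.

Use telemetry at both ages with matching housing, or give both ages wheels plus motion sensors. Record four weeks, score weeks one and four separately with chi-square periodograms, and compare ages within each readout and week. Other groups' findings are inconsistent, so check the assay difference in your young mutants, alongside controls.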